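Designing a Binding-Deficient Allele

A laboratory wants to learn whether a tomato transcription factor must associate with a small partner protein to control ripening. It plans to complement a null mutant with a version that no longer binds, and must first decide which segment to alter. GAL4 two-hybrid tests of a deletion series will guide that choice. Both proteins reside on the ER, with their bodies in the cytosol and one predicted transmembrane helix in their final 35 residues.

The allele will be only as good as the starting constructs. A series built from soluble domains may be blank throughout, since the C-terminal anchor region can supply the contact surface or hold the partners in position. Intact tail-anchored proteins can give selective signals despite the nuclear location of the reporters, so the map should begin with them.

1. Check both topologies. This procedure does not cover multipass proteins or luminal binding domains.
2. Amplify each coding region through its own stop codon, omitting only a cleavable signal peptide, if there is one. Place the GAL4 DNA-binding or activation domain at the N-terminus, giving four primary constructs.
3. With one more reverse primer per gene, build four counterparts that terminate just ahead of the helix.
4. In both orientations, test the intact pair, each single truncation and the double truncation. Score on medium lacking histidine and under the stricter adenine selection.
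5. Run empty vectors, an unrelated tail-anchored ER protein and, ideally, a close relative. Growth with the unrelated protein suggests sticky helices, which a soluble control would miss.
6. Verify that the truncations are expressed. With clean controls, growth confined to anchored pairs means that the signal requires the anchor region. Growth of the double truncation means that the cytosolic domains suffice. If everything is blank, move to split-ubiquitin or a plant assay before ruling out binding.
7. Map by shortening from the N-terminus, retaining the anchor. Repeat the controls for every fragment, since fragments can acquire new partners.
8. Confirm in plants by co-localization and reciprocal co-immunoprecipitation, comparing N-terminally tagged proteins with and without anchors.

Anchor dependence does not prove that the helices touch, because deletion also relocates the protein. For the same reason, choose an allele that loses binding while remaining on the ER. Experience with this approach rests largely on one protein family, so anchor dependence must be tested for each new pair.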